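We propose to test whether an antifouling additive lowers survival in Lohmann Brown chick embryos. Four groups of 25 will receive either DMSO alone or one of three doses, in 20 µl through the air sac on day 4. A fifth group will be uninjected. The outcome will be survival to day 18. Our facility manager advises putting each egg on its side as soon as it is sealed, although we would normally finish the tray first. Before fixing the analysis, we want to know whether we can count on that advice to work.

Yes, this is an established working routine for these conditions, and roughly nine in ten initially healthy embryos survive to day 18 with it, apart from any toxicity of the additive. Without it, losses are higher: early embryos left upright after air sac DMSO die more often, even when the wait is a few minutes. The evidence is accumulated practice rather than a controlled comparison, so it does not specify how many embryos are spared or promise that every control will live.

**Procedure**

1. Eggs will be incubated horizontally, with turning, from the day they are set.
2. On day 4, healthy embryos will be identified by candling and randomised to the five groups. Dosing order will be mixed across groups.
3. Melted paraffin wax and a horizontal rack will be in place before dosing begins.
4. The operator will hold one egg blunt end up, open the shell over the air sac, deposit 20 µl on the inner shell membrane and seal the hole.
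5. That egg will be laid flat immediately, before the next is touched. There will be no soaking period, and any accidental delay will be logged.
6. Horizontal incubation with turning will continue to day 18, with candling by someone unaware of the allocation.

**Analysis**

The denominator will be the embryos that were healthy at randomisation. Survival at each dose will be compared with survival after DMSO alone, and the differences will be reported with 95% confidence intervals. Logged delays will be tabulated by group, because unequal standing time can masquerade as toxicity.

The uninjected group will help to locate any general failure. Poor survival in solvent controls alone will prompt a check of volume and technique. If uninjected embryos also die, we will check incubation. In either case we will correct the fault and repeat the run. We will adopt the manager's advice for every injected egg.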